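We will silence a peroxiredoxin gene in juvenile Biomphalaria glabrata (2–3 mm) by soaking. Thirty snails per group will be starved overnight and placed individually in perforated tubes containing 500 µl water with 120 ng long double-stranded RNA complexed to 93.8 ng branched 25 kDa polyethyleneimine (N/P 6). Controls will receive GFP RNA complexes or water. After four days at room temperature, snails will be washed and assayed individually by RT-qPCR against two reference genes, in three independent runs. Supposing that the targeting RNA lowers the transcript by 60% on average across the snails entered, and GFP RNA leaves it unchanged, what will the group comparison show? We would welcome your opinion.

Polyethyleneimine delivery was developed for cultured mammalian cells, and it relies on a dose that carries RNA across membranes without destroying them. Your snails have exposed epithelia and will sit in it for four days, so I would ask whether deaths could leave you with a selected set of survivors. However, 93.8 ng in 500 µl is only about 0.19 µg/ml, whereas toxicity in culture usually appears at roughly several to tens of µg/ml. Some of the polymer is also bound to RNA, and the snails have a mucus coat. To hide a 60% reduction, deaths would have to be numerous and concentrated among the best-silenced animals. That is unlikely at this dose, and your GFP group receives the same polymer. Recording survival by group will cover it.

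The method also assumes that complexes reach the cells, which is less assured in a whole animal than in a monolayer. Uneven uptake could leave some snails barely silenced, but your supposed 60% already averages over that. It would widen the spread, and the scatter would have to be extreme to obscure this effect with thirty snails per group.

I would expect the targeted snails to average about 40% of the control transcript level, with the GFP and water groups close together. That corresponds to a normalised delay of roughly 1.3 cycles, assuming efficient amplification. Individual values will probably overlap, but the reduction should be clear across the three runs. I would go ahead as planned, using the GFP group as the main comparator.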